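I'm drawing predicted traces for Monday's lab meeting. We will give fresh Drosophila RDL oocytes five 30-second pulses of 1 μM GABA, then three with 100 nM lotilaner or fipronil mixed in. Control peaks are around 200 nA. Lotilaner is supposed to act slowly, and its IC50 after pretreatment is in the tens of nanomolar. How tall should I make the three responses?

Draw lotilaner's first peak larger than control, around 260 nA, sagging to finish just above the control trace. Make the next two about 140 nA. An allosteric antagonist can enhance current on arrival, which neither slow binding nor a pretreatment IC50 predicts. Draw fipronil below control from its first pulse, then lower still.

Label these as predictions, since the evidence covers only these conditions. To check them, avoid any preexposure and compare each pulse's peak and end current separately with the fifth control pulse.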